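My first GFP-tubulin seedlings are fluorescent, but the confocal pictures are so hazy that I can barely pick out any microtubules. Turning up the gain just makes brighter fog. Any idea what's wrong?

My best bet is that free GFP-tubulin is swamping the microtubules, and gain amplifies both equally. In Arabidopsis, roots are often much hazier than shoots, especially with GFP-TUA6.

1. Try the upper hypocotyl epidermis of three-day-old, dark-grown seedlings, focusing just beneath the outer wall. Compare several lines, since moderately dim ones often look best.
2. Mount gently in water with a spacer and image promptly, because squashing or drying depolymerises microtubules.
3. Use a clean, high-NA water objective, a No. 1.5 coverslip and a pinhole of 1 Airy unit, with the tissue against the glass.

A borrowed, proven line is the quickest test. If that is hazy too, fix the mounting or optics. If it is crisp, screen more transformants or switch to an established GFP-TUB6 line. If you need Arabidopsis roots and only they stay hazy, consider native-promoter GFP-TUB4 with Thr166 changed to alanine, which enters root microtubules much better than unmodified GFP-TUB4.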